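What else can pass the test that defines your target?

Sort rare fluorescent cells from whole zebrafish larvae, and their most enriched transcripts may encode pancreatic enzymes. Digestive cells have come along, possibly because they glow naturally or weakly express the reporter. Repeating the sort just collects them again.

Use a streptococcal capsule sugar to stain the B cells whose antibodies recognise it, and other B cells light up too, probably through sugar-binding receptors called Siglecs. In both cases, outsiders meet the selection rule and are counted as members.

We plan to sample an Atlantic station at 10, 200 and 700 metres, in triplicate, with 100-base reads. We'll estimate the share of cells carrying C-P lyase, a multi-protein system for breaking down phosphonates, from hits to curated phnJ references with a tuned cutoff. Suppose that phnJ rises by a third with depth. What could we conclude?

Again a single test decides membership in a very mixed population, so anything that passes lends its behaviour to the target. The cutoff is our sorting gate, and fragments of other proteins are the probable intruders. If they increase with depth, we could announce a rise in a pathway that's declining.

We could conclude only that phnJ matches increase. Even with this much care, phnJ can exceed its required partner phnI about tenfold, and run the opposite way with depth.

We have no receptor to block, so we need independent evidence. Count phnI and phnM too, adjusting for length and copy number. Compare abundance and taxonomy within each sample, and recalculate using lineages that all three support. Claim a depth trend only if all agree, because two genes can share the same intruders.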